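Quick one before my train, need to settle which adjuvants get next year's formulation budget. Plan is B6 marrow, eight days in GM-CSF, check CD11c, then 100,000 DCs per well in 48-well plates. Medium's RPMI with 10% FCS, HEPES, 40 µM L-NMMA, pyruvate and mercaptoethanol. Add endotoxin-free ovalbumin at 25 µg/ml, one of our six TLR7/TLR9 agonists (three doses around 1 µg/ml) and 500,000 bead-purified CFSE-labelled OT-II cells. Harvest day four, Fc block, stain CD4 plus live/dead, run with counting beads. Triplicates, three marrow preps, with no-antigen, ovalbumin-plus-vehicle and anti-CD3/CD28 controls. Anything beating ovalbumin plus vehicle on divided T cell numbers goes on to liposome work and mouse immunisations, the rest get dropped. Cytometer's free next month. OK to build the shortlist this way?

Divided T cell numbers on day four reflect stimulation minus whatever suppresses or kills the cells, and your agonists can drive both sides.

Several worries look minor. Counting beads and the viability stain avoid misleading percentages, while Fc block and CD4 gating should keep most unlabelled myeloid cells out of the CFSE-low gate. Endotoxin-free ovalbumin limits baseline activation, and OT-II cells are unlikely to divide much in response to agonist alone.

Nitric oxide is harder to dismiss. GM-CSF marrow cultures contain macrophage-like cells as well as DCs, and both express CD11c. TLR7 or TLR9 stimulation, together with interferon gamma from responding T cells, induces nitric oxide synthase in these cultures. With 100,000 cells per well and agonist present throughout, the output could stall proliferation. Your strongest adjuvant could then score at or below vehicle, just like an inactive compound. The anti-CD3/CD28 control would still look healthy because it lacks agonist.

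Your L-NMMA addresses that pathway, so what else do these cells release? Prostaglandin E2 also restrains T cells, and nothing in your medium blocks its production. Principle takes us only that far. Limited experimental evidence in this system suggests that 40 µM L-NMMA rescues little alone, yet works well at that same dose once cyclooxygenase is also inhibited.

The trouble arises when GM-CSF DCs, which already prime well, sit with T cells and about 1 µg/ml of TLR7 or TLR9 agonist throughout. With whole protein, division can fall almost to zero, while stronger peptide stimulation is less completely suppressed. Washout designs, other DC types and human cells may behave differently, but yours matches the risky conditions, so you could discard good adjuvants.

I would make two changes. First, split every condition from setup into solvent, 40 µM L-NMMA, 10 µM indomethacin and both, each normalised to its own ovalbumin-plus-vehicle wells. The double block estimates stimulation, and the solvent arm shows suppression. Second, compare the six in mice around day eleven before allocating the budget, because the rescued ranking can reverse in animals.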